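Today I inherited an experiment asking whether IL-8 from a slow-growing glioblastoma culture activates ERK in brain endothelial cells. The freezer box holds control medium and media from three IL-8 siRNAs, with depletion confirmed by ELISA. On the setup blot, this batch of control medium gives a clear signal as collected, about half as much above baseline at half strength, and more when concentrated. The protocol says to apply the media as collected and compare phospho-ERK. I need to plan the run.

I would worry about transferring neat tumour medium if it held the responders on a plateau. In that case, residual IL-8 and other stimuli could conceal a successful knockdown, and I would dilute until the control response began to fall.

The setup blot settles this. The signal falls when the medium is halved and rises when it is concentrated, so the neat response is already submaximal. Losing an important ligand should be visible. Going to 1:20 would probably just bury the signal in background. I will follow the protocol as written.

First, I will match the tubes to the ELISA records and note the IL-8 concentration in each. Then I will starve the endothelial cells in 12-well plates, allowing wells for the control, each of the three knockdowns and plain serum-free medium. I will warm the media, take off the starvation medium completely, and add 1 mL per well, undiluted. At five minutes I will lyse the cells, then blot for phosphorylated and total ERK. These conditions will stay fixed across independent replicates.

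For specificity, I will top up knockdown medium with recombinant IL-8 to the level in neat control medium and look for recovery. I will also test control medium with a neutralising antibody, and on cells given 200 nM SB225002 for the preceding 45 minutes, with isotype and vehicle controls. Should CXCR2 inhibition outperform silencing, I will consider remaining IL-8 or a second ligand such as Gro-α.

I can read the outcome in the ordinary way. A partial drop shared by the siRNAs and reversed by add-back means IL-8 contributes. No drop, with tight replicates, argues against a substantial contribution under these conditions. My write-up will say that the medium was undiluted and make no claim about intact tumours. If I change the seeding density, volume or conditioning time, I will recheck the potency.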